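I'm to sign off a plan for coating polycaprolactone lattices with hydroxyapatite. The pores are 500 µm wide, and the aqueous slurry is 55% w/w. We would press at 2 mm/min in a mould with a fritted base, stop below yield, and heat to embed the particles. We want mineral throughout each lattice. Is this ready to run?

I see two flows sharing one push: suspension into the part, and liquid out of the vessel. Given enough time, the second can leave a paste too stiff for the first. That is probably why calcium carbonate slurry coats PLA so sparsely at 1–5 mm/min, even through wide pores.

Here the frit is the outlet, and each millimetre of travel allows thirty seconds of drainage. I suspect we would reach the set force against a cake, leave the interior nearly bare, and blame poor adhesion to polycaprolactone.

So it needs a pilot first. The carbonate system works at 100–200 mm/min, but I can't assume the same threshold. I'll try 2, 25, 100, 200 and 400 mm/min with force and heating fixed, checking overshoot on spares. After washing and drying, I'll weigh and section the lattices, then adopt a speed where mass gain has levelled off, held right up to the target force.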